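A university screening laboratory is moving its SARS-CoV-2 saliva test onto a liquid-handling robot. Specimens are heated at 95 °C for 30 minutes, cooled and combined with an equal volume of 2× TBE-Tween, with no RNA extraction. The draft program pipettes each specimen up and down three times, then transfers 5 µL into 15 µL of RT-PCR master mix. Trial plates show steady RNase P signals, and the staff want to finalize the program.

Unextracted saliva contains particulates that, when resuspended, can raise Ct values and cause false negatives, probably by inhibiting the reaction. Finish mixing when the buffer goes in, then program a pause of at least five minutes with the tubes upright. Delete the mixing strokes before transfer, and aspirate only the upper liquid. Even then, some specimens lose viral signal while RNase P amplifies normally, so steady controls cannot clear the program. Results differ between laboratories, so run individual negative salivas spiked with inactivated virus through both programs and compare detection.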